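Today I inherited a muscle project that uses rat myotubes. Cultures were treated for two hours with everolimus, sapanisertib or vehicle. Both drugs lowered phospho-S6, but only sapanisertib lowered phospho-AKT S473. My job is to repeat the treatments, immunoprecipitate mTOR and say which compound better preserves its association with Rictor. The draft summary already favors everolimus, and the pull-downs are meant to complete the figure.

I cannot rank these compounds from the phosphorylation data, and the draft may have the order backward. Everolimus recruits FKBP12 and can reduce both Raptor and Rictor recovery in two hours with phospho-AKT untouched. Sapanisertib occupies the ATP site and can suppress phospho-AKT while leaving recovery intact. Kinase output and survival through extraction can therefore disagree in either direction.

That picture comes mostly from mouse fibroblasts extracted with digitonin, so I have to test it in myotubes with our buffer.

I will prepare at least four independent sets of cultures, keeping feeding and lysis identical across treatments. Each lysate will supply both the phosphoprotein blots and a precipitate probed for mTOR, Raptor and Rictor. I will normalize each partner to the mTOR in its own lane and express that as a fraction of matched vehicle. Precipitating Rictor and probing for mTOR will provide a cross-check.

The summary needs separate conclusions for signaling and recoverable association. If everolimus lowers Rictor, I will not claim that mTORC2 stopped working, since a weakened complex might function in the cell and separate only during lysis.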